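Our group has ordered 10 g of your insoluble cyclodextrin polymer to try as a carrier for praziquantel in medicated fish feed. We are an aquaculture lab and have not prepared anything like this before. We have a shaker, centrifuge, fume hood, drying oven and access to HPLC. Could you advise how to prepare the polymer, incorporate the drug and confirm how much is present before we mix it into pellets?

I'd load it from ethanol by solvent evaporation, starting with 1 g. Only dissolved drug can enter the polymer, and water dissolves little praziquantel. First test a pinch in ethanol, trying acetone instead if it turns sticky. Wash the polymer twice with water and twice with ethanol, centrifuging between washes, then dry at 50 °C and grind finely.

Dissolve 100 mg of praziquantel in 5 mL of ethanol, add 900 mg of polymer and shake capped for 48 hours. Evaporate in the hood, stirring occasionally, then oven dry at 40 °C to constant weight. Don't rinse it. Expect about 10% drug by total weight.

Extract three 20 mg samples with methanol, repeating until no more drug emerges. Assay on C18 with roughly 60:40 acetonitrile and water at 210 nm, alongside blank polymer. This measures total drug, including any unbound.

Premix with a little feed, then assay the finished pellets. Praziquantel is bitter, so test leaching and acceptance on a small batch first.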